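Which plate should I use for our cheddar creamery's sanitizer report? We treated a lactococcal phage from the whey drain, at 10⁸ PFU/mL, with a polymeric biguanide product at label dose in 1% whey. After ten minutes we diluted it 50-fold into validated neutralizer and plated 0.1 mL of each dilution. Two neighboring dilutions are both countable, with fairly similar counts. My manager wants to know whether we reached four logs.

Don't choose either, and don't average them. Polymeric biguanide (PHMB) can bundle infectious phages so that many produce a single plaque. Bundles may separate on dilution, which could explain your counts. Your neutralizer control cannot reveal this, as it involves no exposure to active product.

Run three independent trials with water controls, sampling before addition and at 2, 10, 20 and 30 minutes. Handle samples identically, and plate tenfold steps beyond the first expected blank. For each dilution, calculate PFU/mL = plaques × 50 ÷ (0.1 × dilution).

Then make the two comparisons that matter. When neighboring plates total N plaques, the more dilute should hold about N/11, with standard deviation 0.29√N. Over time, titers should never climb by more than the control's scatter.

If either repeatedly fails, call inactivation unquantifiable, with aggregation suspected. Give the highest well-supported titer from ten minutes onward as minimum survival, which may itself rule out four logs. If both pass, report log₁₀(control ÷ treated) as PFU reduction only.

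Evidence for this effect is limited and qualitative. Before claiming kill, compare treated and untreated phage by electron microscopy, looking for intact clusters versus broken particles.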